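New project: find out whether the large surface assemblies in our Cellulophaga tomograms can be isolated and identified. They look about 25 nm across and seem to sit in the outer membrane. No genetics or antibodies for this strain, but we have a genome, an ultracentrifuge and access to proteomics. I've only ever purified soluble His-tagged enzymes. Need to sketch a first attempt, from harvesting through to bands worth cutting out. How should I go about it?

Purify by size, using negative-stain EM as your assay.

1. Harvest 1 to 2 L grown as for tomography.
2. French press in cold 20 mM Tris pH 8, 150 mM NaCl, with DNase and protease inhibitors.
3. Clear (10,000 × g, 15 minutes), then pellet membranes (100,000 × g, one hour).
4. Extract aliquots for an hour in 1% DDM, Triton or LDAO. Clear (20,000 × g), checking pellets too. If particles remain insoluble, try lysozyme and EDTA.
5. Pellet the best extract (140,000 × g, 40 minutes). Resuspend with detergent, 500 mM NaCl, 5 mM EDTA and 0.5 mg/mL lysozyme, incubate (37 °C, 15 minutes) and repellet. Peptidoglycan fragments may otherwise carry OmpA-like proteins along, swamping your bands. Compare an undigested aliquot.
6. Resuspend and run on 10 to 40% sucrose with dilute detergent, initially at 150,000 × g for three hours.
7. Screen desalted fractions by EM and SDS-PAGE, boiled and unboiled.

Cut bands that track particle counts, including material stuck in the wells. Submit whole peak and flanking fractions too, searching against your genome.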